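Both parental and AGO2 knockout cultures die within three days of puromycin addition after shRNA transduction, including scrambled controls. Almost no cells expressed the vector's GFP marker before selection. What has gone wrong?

Your transduction has most likely failed, and puromycin is simply killing uninfected cells. With almost no GFP and the same result in parental and scrambled cultures, neither AGO2 loss nor the hairpin is a likely explanation.

Assuming this is lentivirus, suspect poor virus production first. The 293T producers should be mostly green by 48 hours. If they weren't, use healthy cells at 70 to 80% confluence, fresh transfection reagent and verified plasmids. For a 10 cm dish, try 10 µg transfer vector, 7.5 µg psPAX2 and 2.5 µg pMD2.G with 60 µg PEI. Green producers don't prove packaging worked, so check compatibility too: vectors such as pGIPZ need Tat, which third-generation mixes lack.

Next comes loss of virus during handling. Harvest at 48 and 72 hours, use a 0.45 µm PES filter, and infect with fresh supernatant or aliquots thawed only once.

Your cells may also be hard to infect. To distinguish this from bad virus, put a dilution series on both 293T and parental cells with 8 µg/mL polybrene, ideally alongside a proven GFP virus, and measure GFP by flow at 72 hours. If your prep fails on both, remake it. If only the 293T cells turn green, concentrate it and spinfect your line at 800 g for 60 to 90 minutes. If that fails too, try a vector using EF1α or PGK, since CMV is weak in some lines. Check the map first, though, because an inducible GFP needs doxycycline.

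On the repeat, aim for 30 to 50% GFP-positive cells and wait 48 to 72 hours before selecting. Run a kill curve on each line, roughly 0.5 to 10 µg/mL, and use the lowest dose that clears uninfected cells in three to five days. Keep one transduced well unselected as a backup. If green cells still die only under selection, revisit the dose and resistance cassette.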